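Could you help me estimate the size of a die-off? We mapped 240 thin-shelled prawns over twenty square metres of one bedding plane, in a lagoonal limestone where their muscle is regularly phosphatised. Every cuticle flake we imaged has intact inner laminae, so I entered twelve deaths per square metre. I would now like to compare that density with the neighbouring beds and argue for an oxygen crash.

Recount the deaths first. Shed prawn shells can preserve those laminae, despite the rule derived from lobsters, so your total may include animals that moulted and swam away.

Survey every body for muscle in white and ultraviolet light, checking apparent blanks against spectra of local muscle and cuticle. Count those containing muscle as carcasses. Score well-exposed, confirmed empty bodies as moults, particularly articulated ones lacking just the carapace. Divide only the carcasses by twenty square metres, and report unresolved specimens separately. Confirm that neighbouring beds also routinely preserve muscle before comparing densities.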